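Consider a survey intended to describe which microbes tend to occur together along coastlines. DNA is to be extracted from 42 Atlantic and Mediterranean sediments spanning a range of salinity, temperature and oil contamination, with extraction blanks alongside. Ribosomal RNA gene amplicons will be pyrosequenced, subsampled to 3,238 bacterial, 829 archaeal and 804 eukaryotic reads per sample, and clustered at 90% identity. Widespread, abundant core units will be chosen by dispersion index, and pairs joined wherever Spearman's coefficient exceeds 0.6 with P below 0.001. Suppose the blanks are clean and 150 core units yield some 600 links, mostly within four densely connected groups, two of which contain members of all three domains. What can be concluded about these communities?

Let's first count the opportunities for coincidence. With 150 units we have 11,175 pairs, so a P threshold of 0.001 alone would admit about 11 links if nothing were associated. The coefficient threshold is stricter still. With 42 independent samples, a correlation of 0.6 corresponds to a P of roughly 0.00003, giving us less than one chance link on average. We have 600. Some resemblance between neighbouring sites would raise the chance count, but we would need the effective sample size to collapse to around ten to approach that total. Choosing widespread, abundant units also protects us from correlations resting on a few detections.

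Next we should consider that reads are proportions, so a bloom of one organism can push others down together. This matters most when a few units dominate, whereas sediments are usually diverse. It might add some links, particularly among the archaea or eukaryotes, but each domain has its own read total. That makes it a poor explanation for groups spanning all three. The clean blanks likewise argue against a shared reagent signature.

Finally, we can ask whether salinity, temperature or oil brings these organisms together. Quite possibly they explain much of the pattern. That would undermine a claim of cooperation, but our aim is to describe which microbes occur together, and organisms sharing a habitat preference really do so.

We can therefore conclude that the abundant, widespread microbes in these sediments show strongly non-random co-occurrence, forming four main assemblages whose relative abundances vary together, two of them spanning bacteria, archaea and eukaryotes. At 90% identity, these are associations among broad lineages, and the overall groups are more secure than any single link. The links alone don't demonstrate interactions. Plotting each group's abundance against salinity, temperature, oil and region would show us which habitats it characterises.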